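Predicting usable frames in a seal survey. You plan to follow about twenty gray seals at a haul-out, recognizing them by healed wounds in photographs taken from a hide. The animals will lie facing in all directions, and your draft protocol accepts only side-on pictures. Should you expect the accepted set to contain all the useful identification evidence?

It may not. In Rice's whales, depressed bite scars can stand out obliquely, so angle cutoffs can discard useful evidence. In seals, treat this as a risk to check.

Before screening, pair side-on and oblique frames of the same scars, taken moments apart at similar distance and focus. Have two examiners who don't know the hypothesis score readability in shuffled order. Seek oblique views if they score higher, and simply retain them if they tie. If they score lower, prefer side-on pictures and keep readable oblique ones to fill gaps.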